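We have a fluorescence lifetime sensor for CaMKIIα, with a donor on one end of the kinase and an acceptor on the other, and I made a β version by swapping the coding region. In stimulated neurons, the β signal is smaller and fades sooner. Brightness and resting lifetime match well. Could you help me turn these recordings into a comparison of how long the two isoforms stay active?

First find out whether each sensor forms holoenzymes. Tagging both ends preserves α assembly but can leave much of β in smaller species. CaMKII stays active through phosphorylation between neighbouring subunits, so poor assembly could produce your small, brief response despite matching brightness and resting lifetime. Normalizing cannot repair that.

Express each sensor and a singly tagged reference of the same isoform separately in HEK293 cells for two days. Sonicate in buffered saline, ultracentrifuge, and run the supernatants on Superose 6 with fluorescence detection. Compare the peak area near the reference with that of later peaks, excluding cleavage on a denaturing gel. Cross-check size by fluorescence correlation spectroscopy against a monomeric control.

Then image mutants. Blocking calmodulin binding should eliminate the response, and removing the autophosphorylation site should shorten it.

If assembly is poor, change linkers or tag positions, or add untagged subunits, and repeat sizing and imaging. Reimaging matters because the β evidence comes from lysate, and native neuronal subunits might partly rescue assembly. A gap that closes with repair suggests an artefact. Meanwhile, report a difference between sensors, with assembly as a possible cause.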